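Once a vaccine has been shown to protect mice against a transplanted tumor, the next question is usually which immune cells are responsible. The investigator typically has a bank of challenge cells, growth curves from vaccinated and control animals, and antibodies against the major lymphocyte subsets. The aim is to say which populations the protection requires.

The standard approach removes each subset with an antibody and looks for lost protection, but it assumes that the antibody acts only on the host. Tumors can express markers of unrelated lineages. An antibody that also suppresses the tumor can make protective cells appear dispensable or harmful, even with isotype controls and verified depletion.

Therefore, before committing animals, stain the actual challenge cells for every target. Use the depleting clones, Fc blocking and a viability dye, with isotype and splenocyte controls. Because expression can change in vivo, also examine tumors from untreated animals, excluding host lymphocytes.

For a negative tumor, cross vaccine or control with depletion or isotype as usual. For a positive tumor, avoid exposing susceptible cells to the antibody. Options include deleting the target from the tumor, transferring negatively selected donor T cells with and without the subset, or using genetically deficient hosts, in which priming also changes. Each needs validation in the model. Earlier dosing is unreliable because antibody persists. Until direct action is excluded, unchanged or improved protection leaves the subset's role undetermined.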